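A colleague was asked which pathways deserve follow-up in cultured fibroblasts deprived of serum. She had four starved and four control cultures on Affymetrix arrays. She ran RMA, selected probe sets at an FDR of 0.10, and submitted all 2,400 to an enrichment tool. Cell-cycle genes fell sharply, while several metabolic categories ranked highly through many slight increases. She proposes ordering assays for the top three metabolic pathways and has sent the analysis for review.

The order should wait until the input list has been checked. RMA can leave a distortion that depends on intensity, especially when regulation is lopsided, as this shutdown of proliferation may be. Unchanged genes with low variance then become significant and can make up most of a list. Because genes in one pathway often have similar abundance, the distortion can pass for coordinated biology.

Start by plotting the starved-minus-control difference in mean log2 expression against the average of the two means, with a lowess line and the hits highlighted. Also compare every array with a reference r, each probe set's mean after trimming 25% from both ends. The bulk should lie along zero. If it tilts or arches, particularly with the metabolic hits riding the bend, correct it as follows.

Remove the controls from the log2 matrix, leaving N probe sets. Rank these within each array, calculate each one's rank variance over all eight arrays, and discard the (N − 5000)/4 most variable. Do this four times in all, ranking the survivors afresh, because strong responders displace the ranks of unchanged genes.

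For each array's values x, compute M = x − r and A = (x + r)/2. Fit a lowess curve f(A) to M, with span 0.25, through the 5,000 survivors alone. A fit through everything could erase part of the real shutdown. Interpolate to every probe set and replace x with x − f(A).

Make sure the curves track their points, widening the span toward 0.5 if coverage is patchy and watching both ends. The plots should flatten and average replicate variance should drop. Then repeat the testing and enrichment, and give priority to pathways that persist.

Categories that vanish are doubtful rather than disproved. The correction requires plenty of unchanged genes at all intensities, and it cannot reveal a uniform fall in RNA or repair gene-specific batch effects.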